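A hasty reader would say that the cells had made more receptor. Strip certain sugars from immune cells, and one antibody stains their Siglec-1 more brightly. In fact, the receptor was already there, bound to those sugars and hidden by them. Any antibody counts only the molecules it can reach.

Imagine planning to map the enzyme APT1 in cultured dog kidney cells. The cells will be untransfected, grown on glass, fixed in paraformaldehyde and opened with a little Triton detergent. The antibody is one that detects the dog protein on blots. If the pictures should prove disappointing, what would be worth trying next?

Blots present proteins unravelled, while fixation locks them among their neighbours, where a binding site can be covered. APT1 would then resemble the hidden receptor and seem scarce. Its covering is unidentified, however, so there is no particular enzyme to remove it.

Attaching a fluorescent protein is tempting, but that tag appears to produce APT1's familiar Golgi and plasma membrane pattern. In human cells, native APT1 can be invisible by routine staining, probably through masking, yet appear mainly in mitochondria after denaturation. Laboratories don't all agree, and dog cells need their own test. So replace Triton with the harsher detergent SDS, at 5% in Tris-EDTA, pH 9.0, for 30 minutes, then heat to 95°C for 5 minutes. Run the original method alongside, and believe a new signal only if depleting APT1 removes it.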